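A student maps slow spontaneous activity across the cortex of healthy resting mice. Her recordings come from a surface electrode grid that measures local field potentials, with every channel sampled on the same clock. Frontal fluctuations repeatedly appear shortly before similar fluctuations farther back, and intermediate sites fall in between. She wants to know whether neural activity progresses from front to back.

**What would most people try first?** They would cross-correlate channels and order their peak lags.

**When does that mislead?** In cortical BOLD, lags most likely reflect local hemodynamic response timing more than travel. Synchronous triggers and individual networks show similar patterns, so global signal removal is insufficient. Labs' findings are mixed, so BOLD users should check with synchronous stimulation.

**Does that apply here?** No, because electrodes record voltage without an intervening vascular response. She should maximize corr[posterior(t+τ), frontal(t)] and read reproducible positive lags that grow with distance as neural progression.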